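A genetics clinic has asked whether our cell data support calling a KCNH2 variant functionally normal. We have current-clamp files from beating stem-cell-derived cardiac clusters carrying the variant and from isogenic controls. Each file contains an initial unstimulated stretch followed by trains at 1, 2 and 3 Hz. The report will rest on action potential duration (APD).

Compare unstimulated APD90, take-off voltage and upstroke velocity before reporting normal function.

To see why, approximate diastolic voltage as V(t) = V₀ + st, where V₀ is the trough and s the drift rate. Lines sharing V₀ separate by Δs × t. Pacing shortens t, shrinking this gap and probably its effect on channel availability and APD.

Capture also requires a stimulus interval exceeding the refractory period, so fast trains discard long-APD clusters.

Therefore test spontaneous and 1 Hz APD90, each at 0.025, checking spontaneous differences at matched cycle lengths. The mechanism is inferred, so corroborate it with hERG deactivation measurements.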